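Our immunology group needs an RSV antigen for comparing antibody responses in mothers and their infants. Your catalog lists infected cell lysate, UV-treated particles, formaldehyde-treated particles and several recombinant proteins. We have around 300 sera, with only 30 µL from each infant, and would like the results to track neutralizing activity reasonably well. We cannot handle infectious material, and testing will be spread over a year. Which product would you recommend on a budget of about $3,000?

We recommend recombinant prefusion-stabilized F in an IgG ELISA. Most RSV neutralizing activity in human serum targets this form, and the protein is noninfectious. Lysate and UV-treated particles contain other viral proteins, and their unstabilized F can lose its prefusion shape during preparation and storage. Formaldehyde preserves that shape only when applied to fresh virus within a limited concentration range, so these three products suit general exposure studies better.

- Request a quote for 0.5 mg from one lot. Coating 50 µL per well at 1 µg/mL uses about 5 µg per plate, enough for roughly 100 plates. If that exceeds your budget, four dilutions in duplicate need about 35 plates, so 250 µg would do.
- Store single-use aliquots at minus 80°C, and check each run with a prefusion-specific antibody such as D25.
- Start sera at 1:100 with fourfold dilutions, extending the range after a small pilot. About 5 µL per infant is enough, so aliquot the rest for repeats.
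- Run each mother and infant on the same plate, with a pooled serum standard to control drift over the year, ideally calibrated against the WHO RSV antiserum standard.

One subtype A protein is sufficient, since F is well conserved. Add G proteins only if subtype-specific responses matter. Infant IgG will be largely maternal during the first months.

If funds remain, have an outside laboratory measure neutralization on 20 to 30 maternal sera spanning your range to confirm the correlation.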